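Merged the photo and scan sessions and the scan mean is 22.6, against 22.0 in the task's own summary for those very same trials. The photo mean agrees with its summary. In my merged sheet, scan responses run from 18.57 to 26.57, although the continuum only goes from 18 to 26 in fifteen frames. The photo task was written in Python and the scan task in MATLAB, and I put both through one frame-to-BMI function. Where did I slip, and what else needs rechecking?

You have an off-by-one error: MATLAB numbers the frames 1 to 15, while your function expects Python's 0 to 14. Each step is 8/14, or 0.571 BMI units, which explains both the shifted range and the gap between means. For scans, use BMI = 18 + (frame - 1) × 8/14, and leave the photos alone.

Rebuild the sheet from the raw files, converting the index once at import, then check these:

1. Confirm that scan frames 1, 8 and 15 give 18, 22 and 26, and that each participant's mean matches the task summary.
2. Rerun every comparison of photos with scans, since the shift could have created or hidden a difference. Pooled results, tests against a fixed value and differences from actual BMI also change. Standard deviations, correlations and slopes within the scan data do not. A remaining gap needn't be another bug, as men's faces may be preferred heavier in two-view 3D than in frontal photos, so test each format separately before pooling.
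3. Redo exclusions, BMI categories and end-stop counts. A rule looking for frames 0 and 14 would miss both scan endpoints and flag the second heaviest frame.
4. Inspect other indices from MATLAB, especially identity, trial and condition. The same offset in a join could silently attach responses to the wrong face.
5. Regenerate any figures or earlier analyses that put MATLAB data through this function.

Finally, make the function throw an error for anything outside 18 to 26.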